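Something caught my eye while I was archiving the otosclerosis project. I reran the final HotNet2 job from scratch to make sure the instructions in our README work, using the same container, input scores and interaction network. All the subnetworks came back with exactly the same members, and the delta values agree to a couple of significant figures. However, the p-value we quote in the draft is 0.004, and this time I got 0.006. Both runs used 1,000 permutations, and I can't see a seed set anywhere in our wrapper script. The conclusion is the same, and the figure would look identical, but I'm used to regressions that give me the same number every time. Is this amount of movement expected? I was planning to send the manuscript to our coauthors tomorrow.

Yes, that much movement is expected, and you can send the manuscript tomorrow. The subnetworks come from your real scores and network, but the p-value and delta are estimated from random permutations, so they shift between unseeded runs.

Your two results amount to about four versus six permutations out of 1,000 doing at least as well as the real data. For a true p-value near 0.005, the Monte Carlo standard error is about 0.002, so reruns will usually fall between roughly 0.001 and 0.010. Getting identical members from scratch is good evidence that your README works.

Before you close the archive:

- Keep 0.004 in the draft, state that it came from 1,000 permutations, and save that run's output.
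- Note in the README that the original run was unseeded and that a rerun gave 0.006 with the same subnetworks.
- Set and record a seed for future runs, checking that it reaches any parallel workers, and archive the permuted networks if you still have them.

If a reviewer wants a more precise value, 10,000 permutations would bring the standard error down to about 0.0007, but there is no need to hold the draft for that.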